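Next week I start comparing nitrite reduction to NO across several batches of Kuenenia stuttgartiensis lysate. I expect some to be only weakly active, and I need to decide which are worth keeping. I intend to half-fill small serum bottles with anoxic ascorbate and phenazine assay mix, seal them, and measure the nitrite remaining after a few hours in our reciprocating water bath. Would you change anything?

I would change both the bottles and the bath setting. Kuenenia preparations reduce nitrite faster with more gas space above them and more slowly when shaken. Half-full bottles in a moving bath lose signal both ways, and you could end up discarding usable lysate.

Seal 0.3 mL reactions in 20 mL bottles, using the same protein concentration for every batch, within 20–40 µg per mL. Include lysate-free blanks. Cover the bath against light, switch off its drive, and rank your batches after 2–4 hours at rest at 30 °C.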